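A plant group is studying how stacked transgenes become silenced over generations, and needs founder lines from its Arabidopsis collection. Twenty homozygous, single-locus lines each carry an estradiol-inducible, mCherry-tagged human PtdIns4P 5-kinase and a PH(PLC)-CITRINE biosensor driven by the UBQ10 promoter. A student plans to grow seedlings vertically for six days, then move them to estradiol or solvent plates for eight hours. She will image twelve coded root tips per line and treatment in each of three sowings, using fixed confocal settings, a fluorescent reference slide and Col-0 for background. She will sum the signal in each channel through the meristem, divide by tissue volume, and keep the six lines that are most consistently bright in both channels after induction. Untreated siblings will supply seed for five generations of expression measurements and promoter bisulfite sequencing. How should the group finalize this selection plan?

A good founder must express both transgenes clearly enough for a later decline to be measurable, so the question is whether brightness after induction reflects expression. The obvious complication is that the kinase makes the lipid that the biosensor binds. Induction could move CITRINE from the cytosol to membranes, and a membrane intensity score would then confuse enzyme activity with expression. Summing through the meristem largely avoids this, because relocation changes where the fluorophore sits without changing its amount. Binding might alter sensor turnover somewhat, but the solvent plates would reveal a large effect.

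Excess PtdIns(4,5)P2 could also disturb root growth and cell shape, especially in the strongest lines. Eight hours of exposure should limit the distortion, and dividing by volume accounts for differences in meristem size, although some swelling remains possible. Any damage is unlikely to reach later generations, since seed comes from untreated siblings. Eight hours may also be too short for peak mCherry fluorescence, but all lines get the same maturation time. Signal loss with depth should be broadly similar among roots, while the reference slide, Col-0 and three coded sowings cover instrument drift, background and chance.

Choosing consistently bright lines might favor insertions that resist silencing, so the six will not provide an unbiased silencing rate for the collection. Yet dim or patchy lines may already be partly silenced, making them poor material for watching the process begin. Strong expression in one generation also does not guarantee stability over five. Some apparent decline could follow simply from picking the top scorers, but with 36 roots per line and treatment, that effect should be small beside substantial silencing.

The selection can go ahead unchanged. The group should keep the six lines most consistently bright in both channels and propagate their untreated siblings for the expression and methylation series.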